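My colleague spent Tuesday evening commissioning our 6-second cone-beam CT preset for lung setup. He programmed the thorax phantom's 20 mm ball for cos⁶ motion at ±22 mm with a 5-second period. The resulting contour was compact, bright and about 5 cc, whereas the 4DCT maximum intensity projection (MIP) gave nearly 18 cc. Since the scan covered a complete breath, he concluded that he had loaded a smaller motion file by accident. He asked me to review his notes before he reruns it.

The file was probably correct. His reasoning assumes that every position visited can be contoured, but this ball lingers at exhale and crosses the remaining path in too few projections to reconstruct properly.

For a ball this size, the loss comes suddenly. The envelope is essentially whole through ±10 mm, yet from ±15 mm it stays near 1.2 times the static volume. His static volume is πd³/6 = 4.2 cc, which predicts the 5 cc he drew. Adding πd²A/2 to the static volume, with amplitude A = 2.2 cm, gives the real sweep of 18 cc.

I recommended leaving the motion unchanged and acquiring a 60-second scan. He should segment at −600 HU, clear artifacts in a fixed lung window, align on the stationary phantom body and compare both contours with the MIP. Most of the missing path should return. Slow-scan recovery is less certain beyond ±20 mm, and scanners may differ, so he should also try ±10 and ±15 mm. The bright 5 cc contour must not be recorded as the motion envelope.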